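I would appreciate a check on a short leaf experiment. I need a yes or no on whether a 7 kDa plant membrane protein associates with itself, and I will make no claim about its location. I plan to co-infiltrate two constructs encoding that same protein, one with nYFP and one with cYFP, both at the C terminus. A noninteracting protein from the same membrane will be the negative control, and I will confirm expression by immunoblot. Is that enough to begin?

Most people would infiltrate that one pair next to its negative control and look for fluorescence, and that is the right approach here.

Extra configurations become necessary when you ask where a very small membrane protein binds a partner. Exchanging the YFP halves between two different proteins can remove an organelle from the image while leaving signal elsewhere. You have the same protein on both sides, tagged at the same end, so exchanging the halves would hand you back the two constructs you started with. Moving the tags to the other end can relocate even a homodimer, but your conclusion does not involve a location.

Infiltrate the test and control mixtures at matched densities on the same leaves, using several plants. Image the living tissue after about three days with identical settings, and use your blot to confirm that the control fusion accumulates. Reproducible fluorescence well above the control supports self-association, while a dark sample is inconclusive, as it always is in this assay. Go ahead with the pair you have designed.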